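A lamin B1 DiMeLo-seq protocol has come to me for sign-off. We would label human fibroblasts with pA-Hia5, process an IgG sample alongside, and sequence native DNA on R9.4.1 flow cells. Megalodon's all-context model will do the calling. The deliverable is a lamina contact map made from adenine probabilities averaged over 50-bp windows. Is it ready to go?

Most people would ask about stray enzyme marking open chromatin, but the IgG sample will show that background.

What catches my eye is that two modifications will share one current trace. A model can misjudge one when the other is close, probably because it doesn't recognise their combined signature. With this model the casualty is CpG accuracy, which is why CpGs on labelled reads should go to Nanopolish or nanoHiMe.

For that to hurt, I would have to be using its CpG calls. My map is built from adenines, and Megalodon's adenine probabilities discriminate well when averaged over about 50 bp, even on DNA carrying both marks. The plan already uses that window. I'll sign it off as written, choosing the threshold in the ordinary way by comparing antibody with IgG.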